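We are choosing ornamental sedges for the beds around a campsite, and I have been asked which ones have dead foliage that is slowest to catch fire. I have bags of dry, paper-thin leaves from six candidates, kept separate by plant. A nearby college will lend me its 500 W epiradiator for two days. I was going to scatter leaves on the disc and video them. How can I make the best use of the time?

Spend the first morning getting the heat low enough to leave a measurable wait. Dead sedge leaves are fine fuels like grass, and direct contact may ignite all six candidates instantly. You could fill both days with runs and still have nothing to compare.

Bring a thermocouple and a piece of 2-mm wire mesh. Secure the mesh roughly 1 cm above the disc, aiming for 370–400 °C there before loading, in an even upward airflow of 0.1 m/s. Snip the leaves to 2 cm and use 0.2 g each time.

This is a lightly tested recipe for grasses, which take about 1–4 s, so check it with your most delicate and most robust sedges. Increase the clearance if ignition overlaps with loading, and reduce it if leaves char without flaming. Then leave it unchanged and judge the replication from the scatter.

Count video frames from placement to flame and divide by the frame rate. Include portions dried at 70 °C for at least 48 hours to check for dampness effects. Before calling any sedge safer, you would also need to burn whole clumps.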